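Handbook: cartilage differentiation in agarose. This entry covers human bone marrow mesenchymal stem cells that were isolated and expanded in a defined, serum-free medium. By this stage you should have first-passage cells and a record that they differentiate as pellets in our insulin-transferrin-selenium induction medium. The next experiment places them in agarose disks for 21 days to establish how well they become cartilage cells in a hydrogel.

1. Make the induction medium with 5% of the defined expansion medium SPE-IV, because the pellet formula alone may not sustain these cells once embedded.
2. Include it at every feed through day 21, since it supports survival while permitting chondrogenesis.
3. Near day 10, compare live/dead staining in intact supplemented and unsupplemented gels. Evidence for the benefit is thin, and pellets and chondrocytes survive regardless, so they give no warning.
4. For other expansion media, titrate around 5% and check viability and differentiation, because the protective ingredient remains unidentified.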